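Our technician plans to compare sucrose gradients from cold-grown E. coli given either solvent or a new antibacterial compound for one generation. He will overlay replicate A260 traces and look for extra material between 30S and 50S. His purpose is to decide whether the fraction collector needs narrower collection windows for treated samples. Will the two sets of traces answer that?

Yes. Additional controls become necessary when an extra peak is taken as evidence of a specific assembly defect. On evidence from one cold-growth condition, even the cell-wall drug vancomycin gives E. coli a particle near 40S, alongside real precursors.

He only needs to know where material lies in the tube, and the traces show that directly. A neighboring peak affects his collection windows whatever it contains and however it arose. He should load equal amounts, overlay the traces as planned, and narrow the windows if extra material crowds the subunit peaks.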